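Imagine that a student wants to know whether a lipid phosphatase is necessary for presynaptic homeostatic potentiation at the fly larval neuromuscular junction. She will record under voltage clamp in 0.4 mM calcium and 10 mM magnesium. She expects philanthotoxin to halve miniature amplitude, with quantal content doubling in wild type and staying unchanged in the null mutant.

Would that outcome establish necessity? It would not. A mutation can leave induction intact yet make expression calcium-sensitive, so even a total block can disappear in physiological calcium.

What should she add? She should test both genotypes, with and without toxin, at 1.5 mM calcium, keeping the clamp and magnesium unchanged. Quantal content is mean evoked amplitude divided by mean miniature amplitude.

What if the mutant's miniatures then halve and its quantal content doubles? Potentiation can evidently occur without the phosphatase. She should report a calcium-sensitive defect, present at 0.4 mM and absent at 1.5 mM.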